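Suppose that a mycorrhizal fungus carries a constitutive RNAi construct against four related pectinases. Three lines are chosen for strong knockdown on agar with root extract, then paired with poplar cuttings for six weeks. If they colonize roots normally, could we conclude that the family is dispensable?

The treatment is verified in one circumstance and trusted in another. Coverage can shift between them, and whatever escapes keeps working. Similarly, a fluorescent reporter that marks nearly all activated fibroblasts late after a mouse heart attack misses most of them early, probably through lag.

Here, any pectinase escaping in roots could sustain colonization, making a necessary family look dispensable. In leaf pathogens, targets silenced in culture can escape or exceed wild type in the host. For a mutualist this remains a suspicion, but the conclusion must wait.

Choose lines using colonized roots, sampled early and late in at least three replicates. Measure each target against fungus-specific references, comparing with wild type at the same stage. All four should stay low; otherwise, restrict the claim to those that do.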